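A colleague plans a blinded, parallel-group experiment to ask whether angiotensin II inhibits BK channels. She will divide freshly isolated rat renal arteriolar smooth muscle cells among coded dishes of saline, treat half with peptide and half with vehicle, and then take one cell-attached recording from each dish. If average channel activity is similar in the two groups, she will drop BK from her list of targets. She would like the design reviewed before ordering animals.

Whether angiotensin II visibly inhibits BK channels in these patches depends on whether calcium is already high. Given alone, the peptide raises cytosolic calcium but has no detectable effect on channel activity. Given while ionomycin holds calcium high, it abolishes around 90% of the activity. Her two groups would therefore look alike, and careful blinding would not stop her from discarding a channel that the peptide can strongly inhibit. Depolarizing the patches in high potassium would leave the response flat too.

I recommend keeping the coded treatments, but applying them during the recording, after calcium has been raised.

1. Work at room temperature in physiological saline containing 1.8 mM calcium. Use about 145 mM KCl in the pipette and a pipette potential of 0 mV.
2. Seal onto an untreated cell and measure baseline NPo, the product of channel number and open probability.
3. Bring the bath to 1 µM ionomycin and record the plateau. Expect about ten times the resting activity. This is the change that matters most.
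4. With ionomycin remaining, add the coded solution, either angiotensin II to 100 nM or vehicle, at the same point in each recording.
5. Calculate 1 − NPo(treatment plus ionomycin)/NPo(ionomycin) for every cell.
6. Break the code and compare the groups. The vehicle cells show how much activity fades with time alone.

The revision also affects how she words her conclusion. Calcium in ionomycin exceeds the peak that the peptide produces, and that might itself generate or strengthen the inhibition, so the result will not establish an effect at physiological calcium. She should order the animals, run the revised design, and name inhibition at high calcium as its endpoint.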